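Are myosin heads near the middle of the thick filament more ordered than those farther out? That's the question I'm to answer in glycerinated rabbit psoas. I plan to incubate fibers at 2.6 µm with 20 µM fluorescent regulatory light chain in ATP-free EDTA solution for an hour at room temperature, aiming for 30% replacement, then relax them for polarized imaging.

Each pixel's brightness combines label amount, probe angle and blur. This exchange makes light chain brightest near the filament's center, just where I might mistake it for order. Since results vary among labs, I'll compare my summed intensity with uniform labeling convolved with my measured point spread function (PSF), letting density ρ vary by zone if they disagree. The four polarization combinations give me P2, an orientation measure independent of brightness. I'll fit observed P2 = [PSF ⊗ (ρ·P2)] / [PSF ⊗ ρ], with ⊗ meaning convolution, and judge order from those zonal values.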